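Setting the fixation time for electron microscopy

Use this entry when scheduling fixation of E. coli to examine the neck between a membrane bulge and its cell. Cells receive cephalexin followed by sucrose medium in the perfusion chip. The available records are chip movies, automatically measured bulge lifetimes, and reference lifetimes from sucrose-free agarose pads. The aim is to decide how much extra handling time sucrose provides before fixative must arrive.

Base the schedule on bulges that remain both intact and attached. Even mild perfusion can release bulges, which stop expanding and persist. These inflate automatic lifetimes while offering no neck to examine. The first two steps matter most.

1. Run the chip without sucrose, matching the drug, flow rate and medium switch. A pad reference would count time gained from flow as time gained from sucrose.
2. Inspect every bulge's connection. Mark detachment at the first gap or independent movement, then track bulge and body separately. Review any growth stall, because growth normally drives rupture.
3. Acquire frames at least every two seconds, and continue long enough to cover persistent bulges. Otherwise, you miss the extremes.
4. Begin timing when the fitted radius exceeds 0.2 μm, so that all runs share a starting point. For multiple bulges, time the earliest to rupture.
5. End timing at rupture, and measure the radius one frame earlier. List events briefer than one frame or one second, whichever is longer, separately. Censor bulges that exit the field or survive the recording, because no rupture was seen.
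6. Tabulate detached fractions and lifetimes with and without detached bulges for each condition. Treat detachment as a competing outcome, because older bulges have had more chances to separate and exclusion alone skews the estimate.
7. Compare conditions using bootstrap intervals and distribution-free tests, since lifetimes are approximately exponential. In each, find the latest time when enough bulges have neither burst nor detached. The difference is the extra handling time.
8. Plot radius over time for the longest survivors. Flattening after separation points to detachment. If attached control bulges also outlast pad bulges, investigate other platform differences and retest at reduced flow.

These precautions rest on limited evidence and are not a validated correction. Confirm the window in your own chip before booking the microscope.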